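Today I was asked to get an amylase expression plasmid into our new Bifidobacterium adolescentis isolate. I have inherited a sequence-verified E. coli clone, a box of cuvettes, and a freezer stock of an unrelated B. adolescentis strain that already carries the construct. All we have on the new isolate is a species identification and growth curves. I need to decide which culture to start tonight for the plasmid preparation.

Most people would grow the other B. adolescentis, reasoning that some bifidobacterial methylation must be better than none. I cannot assume that. Its marks may miss the sites my isolate cuts, and might even provide targets for methylation-dependent enzymes, so its plasmid could transform worse than unmethylated DNA.

I have neither a donor derived from my isolate nor evidence of a matching pattern. I will therefore move the construct into dam⁻ dcm⁻ E. coli and purify it there, since ordinary cloning strains also methylate DNA. The relative stays frozen unless I test both sources side by side in my isolate.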